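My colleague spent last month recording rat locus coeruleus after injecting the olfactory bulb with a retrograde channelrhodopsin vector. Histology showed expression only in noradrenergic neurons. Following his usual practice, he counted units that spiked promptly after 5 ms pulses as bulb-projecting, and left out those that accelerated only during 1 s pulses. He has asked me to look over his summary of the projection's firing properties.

The omitted units belong in the summary. Leaving them out typically removes a third to a half of light-driven cells, mainly those whose small photocurrents make them late and irregular. They are unlikely to be driven indirectly, as noradrenergic stimulation appears to dampen untransduced neighbours.

He should reclassify using the 1 s pulses, tagging every unit with matching waveforms and a consistent increase over the prior second (paired permutation test, p < 0.01). Since reports from other groups conflict, he should also check some newly recorded slow responders with collision tests from the bulb.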